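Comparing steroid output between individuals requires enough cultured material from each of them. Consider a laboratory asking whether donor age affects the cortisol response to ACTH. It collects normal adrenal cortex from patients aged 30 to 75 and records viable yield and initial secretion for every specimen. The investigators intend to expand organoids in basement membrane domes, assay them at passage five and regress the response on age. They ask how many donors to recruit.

These are primary adult adrenocortical cells, which proliferate modestly and form organoids by aggregation. Gel probably hampers this process. Growth in Matrigel tends to be adherent, with most cells lost on passaging, so recruited donors may yield nothing to assay. Before calculating sample size, establish matrix-free suspension cultures at about 30,000 cells per well in low-adhesion 24-well plates. Assay every donor at the same passage, no later than the third, since expansion then declines. Because the supporting evidence is slender, alternative matrices remain possible and can be checked by comparing post-passage recovery in surplus cells.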